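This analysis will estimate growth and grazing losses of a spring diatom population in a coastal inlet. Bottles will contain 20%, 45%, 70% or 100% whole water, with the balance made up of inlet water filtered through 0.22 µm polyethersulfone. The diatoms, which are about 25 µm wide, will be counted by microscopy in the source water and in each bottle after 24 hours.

We will calculate starting abundance in the standard way, multiplying the source count by the whole-water fraction, D. An extra term is needed when counting coastal prokaryotes, because about a tenth of them, mainly small cells, pass into such filtrate. Our diatoms are over a hundred times wider than the pores, so an intact membrane retains them and no correction applies. We will calculate daily net growth as ln(final abundance/starting abundance) and regress it on D, reporting the intercept as growth and the negative of the slope as grazing.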